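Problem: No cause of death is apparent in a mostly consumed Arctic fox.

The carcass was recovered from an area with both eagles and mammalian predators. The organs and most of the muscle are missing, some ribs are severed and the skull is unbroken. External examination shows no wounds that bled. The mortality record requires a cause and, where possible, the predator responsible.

Feeding may have erased the wounds, but a fox that fought an eagle can retain feathers in its mouth. Before skinning, search from teeth to throat, photograph any feathers and have them identified. If they are eagle feathers and nothing implicates another killer, record probable eagle predation. Skin the upper neck and shoulders despite the unbroken skull; talon punctures with hemorrhage warrant a firm assignment. Do not blame mammals for severed ribs, which eagles also produce. With neither sign, record undetermined. Reliability is untested, so seek corroboration from tracks or cameras.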